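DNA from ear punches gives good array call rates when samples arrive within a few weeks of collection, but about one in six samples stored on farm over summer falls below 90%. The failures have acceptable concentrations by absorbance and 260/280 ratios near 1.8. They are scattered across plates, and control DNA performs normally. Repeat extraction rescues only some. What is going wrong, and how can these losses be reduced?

The likeliest cause is DNA degradation in the tissue during warm storage, through nucleases and microbial growth. Absorbance counts fragmented and microbial DNA too, and 260/280 says nothing about integrity, so ruined samples can look fine. Normal controls and scattered failures point away from the array, and repeat extraction helps only where some intact tissue remains.

Heat does most damage when preservation has also failed, so inspect the failed tubes for loose caps, evaporated buffer, spent desiccant, mould or tissue stuck above the liquid. Tabulate failures by farm, collector, tube lot and storage time, since a few sources may explain most of them.

To confirm it, compare about a dozen failures with a dozen good samples using a fluorescent double-stranded DNA assay and a 1% agarose gel. A low smear, with fluorescence readings well below the absorbance estimate, indicates degradation. Plenty of intact DNA in a failed sample suggests microbial DNA or, less likely, inhibitor carryover. A host-specific qPCR, run neat and diluted tenfold, separates these: microbial overgrowth gives little host DNA at either dilution, whereas inhibition eases on dilution and calls for a bead or column cleanup.

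The best fix is to have samples posted within two weeks, with prepaid envelopes to encourage small batches. Collectors should punch clean, dry ears, check that the tissue is sealed in and submerged, and keep tubes out of vehicles and hot sheds. For longer holding, freeze at minus 20 °C if the tube maker permits, avoiding repeated thawing. Where cooling is impractical, use a preservative validated for warm storage, or at least ten volumes of 95% ethanol, and trial it on duplicate punches over one summer.

Screen samples already stored before arraying them, and normalise by fluorescence to the platform's requirement, commonly about 50 ng/µL. Borderline ones merit one more extraction and higher DNA input. Badly fragmented ones need a fresh punch or hair roots, so request those while the animals are still on farm.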